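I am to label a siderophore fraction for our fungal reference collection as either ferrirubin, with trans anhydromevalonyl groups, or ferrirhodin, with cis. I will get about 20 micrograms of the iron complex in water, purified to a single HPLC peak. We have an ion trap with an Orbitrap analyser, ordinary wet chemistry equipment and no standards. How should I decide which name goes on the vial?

Contamination would be the usual worry, but a purified fraction and an isolated precursor ion should take care of that.

More awkward is that my candidates have the same formula, so a mass spectrometer can separate them only by how they break. That depends on the chemical form of the ion, and isomers that break differently in one form may look alike in another. Mine will arrive bound to iron, and these two complexes give similar spectra. I could match either name and mislabel the collection, or give up and spend the sample on degradation.

Without iron they fragment differently, though nobody knows why. Starting with a portion, I'll add excess 8-hydroxyquinoline, heat at 60 °C for 30 minutes, extract five times with chloroform and desalt the aqueous phase on C18. Then I'll fragment the protonated ligand, m/z 958.47, at about 35% normalized collision energy. Strong loss of internal hydroxyornithine (130.074 Da), with all three acyl groups retained, means ferrirubin. A sparse series of acyl losses (112.052 Da each) means ferrirhodin. The label will say "assigned by MS/MS".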